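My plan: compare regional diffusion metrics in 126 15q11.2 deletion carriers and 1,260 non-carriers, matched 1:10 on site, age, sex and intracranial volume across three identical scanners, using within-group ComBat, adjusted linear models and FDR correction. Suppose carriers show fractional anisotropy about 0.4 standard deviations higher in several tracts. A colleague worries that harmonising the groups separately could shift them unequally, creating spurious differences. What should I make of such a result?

I start with what ComBat does to each group: it moves each site's values towards that group's own pooled mean. Separate runs can create a difference if the groups have different site mixtures, because their targets then contain different amounts of each scanner's bias. Here, 1:10 matching on site gives both groups the same mixture, so that bias cancels and the overall difference is essentially preserved.

I also consider that carrier site corrections rest on only about 42 people per site on average. They will be noisier, but those errors largely balance around the preserved group mean. Fitting them may trim carrier variance by a percent or two. With identical scanners and matched covariates, I would roughly expect shifts of hundredths of a standard deviation, far short of 0.4. The standard error of the comparison is about 0.09, making the observed effect around four standard errors.

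I would take the result as a real, moderate association between the deletion and higher fractional anisotropy in the tracts that survive FDR correction. To reassure your colleague, I would refit the unharmonised values with site as a covariate, expecting almost the same estimates. Higher anisotropy alone would not show healthier white matter or more myelin.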